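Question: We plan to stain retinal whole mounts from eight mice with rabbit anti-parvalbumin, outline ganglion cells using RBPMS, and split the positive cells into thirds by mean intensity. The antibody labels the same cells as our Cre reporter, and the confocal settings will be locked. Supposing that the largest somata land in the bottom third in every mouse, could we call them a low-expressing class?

Best answer: Your thirds would put different kinds of cell on one scale, with a single reagent supplying all the readings. That assumes that a given concentration of target yields the same signal in each kind. If one kind is detected less efficiently, it sinks in the ranking, and it sinks in every animal, so the error looks reassuringly reproducible.

Your reporter match establishes which cells are positive, but says nothing about their order. In fact, rabbit and chicken parvalbumin antibodies can both match a reporter while large ganglion cells stain weakly with the rabbit one and strongly with the chicken one. Nobody knows why, or which is right. You could be naming a class of low expressers that contain plenty of protein.

Even a ranking needs confirmation with an independent antibody before you call it expression. Co-stain several retinas with one from another host, preferably against a different epitope. Titrate both, include single-antibody controls for competition, and swap the fluorophores. Using your RBPMS outlines, assign thirds separately with each antibody and cross-tabulate them. Accept the result if both put the large cells low and their disagreement is small beside that effect. If they conflict, don't average them, but seek other evidence, such as mass spectrometry of sorted cells. Until then, name the reagent and write that large cells were "less intensely labeled with this antibody", which may reflect detection rather than abundance.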